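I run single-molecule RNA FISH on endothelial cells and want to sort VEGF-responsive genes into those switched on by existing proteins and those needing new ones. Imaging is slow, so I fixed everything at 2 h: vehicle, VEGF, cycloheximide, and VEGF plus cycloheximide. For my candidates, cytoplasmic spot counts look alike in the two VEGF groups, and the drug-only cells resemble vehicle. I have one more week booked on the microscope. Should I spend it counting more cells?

Spend it on earlier fixation times. Spot counts reflect the RNA that has accumulated and survived, so equal counts at 2 h can conceal a weak start. Cycloheximide turns on stress kinases and blocks production of feedback repressors, which may let RNA build up after the normal response has leveled off. This can happen even when drug-only cells look quiet, and counting more cells cannot reveal it.

1. Fix VEGF-treated coverslips at 0.5, 1, 2 and 4 h, and note when each gene starts to rise.
2. At that onset and a later time, prepare vehicle (U), VEGF (S), drug-only (C) and combined (B) coverslips from independent cultures. Try 20 μM cycloheximide, added 10 minutes before VEGF, and check that it blocks translation. Give C the same total exposure.
3. Average the spots per cell within each culture, without taking logarithms. Analyze only times when S significantly exceeds U.
4. Compute the fraction of induction lost, 1 − (B − U)/(S − U). Also compute 1 − (B − C)/(S − U), which treats the drug's own effect as additive. Mark genes whose class depends on the formula.
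5. Assign immediate early status when the loss stays under 20% from onset, including when B exceeds S. An early loss of 20–80% makes a gene probable second phase despite equal counts later. A loss over 80%, with no drug-only effect, makes it clear second phase.
6. Graph all four groups against time, looking for B to trail S and then close the gap.

The thresholds are conventions, and partial loss suggests only that the full response needs new protein. Evidence for catch-up comes from one cell type and stimulus, so your graphs will be the check for endothelium. For now, your candidates are resistant at 2 h and remain unclassified.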